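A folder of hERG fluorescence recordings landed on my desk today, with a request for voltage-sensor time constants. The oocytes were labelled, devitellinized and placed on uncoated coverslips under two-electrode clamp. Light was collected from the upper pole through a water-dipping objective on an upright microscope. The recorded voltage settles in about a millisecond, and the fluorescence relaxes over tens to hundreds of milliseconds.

Before fitting, I should ask whether the membrane producing the light followed the recorded voltage. That can fail when a peeled oocyte is imaged from underneath by TIRF, because membrane pressed against glass charges through a very thin, resistive film of saline. Such recordings need a hydrated polymer cushion.

These signals came from the upper pole, which faces the open bath. Current reaches it freely, so I have no reason to coat the coverslips or repeat the recordings.

I will proceed normally. I will correct bleaching using sweeps without a step, express the signal as ΔF/F and average repeats at each voltage. Starting after the voltage has settled, I will fit F(t) = F∞ + A exp(−t/τ), adding a second exponential only if the residuals show a consistent pattern. Then I will plot τ against voltage, treating each oocyte as one replicate. A millisecond clamp is comfortably faster than these relaxations, so I can report them as movements of the labelled channel.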